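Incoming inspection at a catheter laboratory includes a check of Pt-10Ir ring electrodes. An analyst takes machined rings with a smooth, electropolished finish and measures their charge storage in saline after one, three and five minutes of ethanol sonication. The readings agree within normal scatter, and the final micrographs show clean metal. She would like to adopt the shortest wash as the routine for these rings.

Question 1. Most people would first pick the shortest wash that leaves a clean surface and steady readings. When would that reasoning fail?

Answer. It fails when the first wash has already removed useful structure. Pt-10Ir textured by a femtosecond laser near 10 J/cm² can shed fragments as large as 5–10 µm within a minute. Later readings may then level off at a reduced value, while the remaining texture looks convincing. CO₂-snow cleaning is preferable for those surfaces.

Question 2. Which detail shows whether that concern applies to these rings?

Answer. Their smooth, electropolished finish settles the matter. They have no fragile laser-made features that could have vanished before the first reading. The agreement therefore has its ordinary meaning, which is that extra washing brings no further benefit.

Question 3. What should the analyst put in the procedure?

Answer. She should specify one minute of ethanol sonication, followed by the usual rinse and voltammetry. Charge storage capacity is ∫|I|dt for one cycle divided by the ring's exposed geometric area. Her existing measurements can stand.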